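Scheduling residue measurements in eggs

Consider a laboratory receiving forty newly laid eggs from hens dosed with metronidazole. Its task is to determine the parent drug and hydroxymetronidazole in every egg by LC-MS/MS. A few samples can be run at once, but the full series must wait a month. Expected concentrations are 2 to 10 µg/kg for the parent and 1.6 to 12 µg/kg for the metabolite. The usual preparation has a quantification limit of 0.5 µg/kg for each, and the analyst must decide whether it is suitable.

Freeze the samples at −20 °C on the day they arrive. Both compounds hold steady for a month at that temperature, so the usual preparation will be adequate. After a month at 4 °C, results can be about two and a half to four times too low, and weak positives may vanish. Routine quality control gives no warning, since deuterated standards and fresh spikes never experience the storage period.

First, homogenise the eggs individually, assay portions of as many as the schedule permits, and freeze the remainder in single-use aliquots. Pool eggs only when a uniform material is wanted.

Second, where refrigeration cannot be avoided, forecast the concentrations on the day of analysis:

Metronidazole remaining = starting concentration × 0.40^t

Hydroxymetronidazole remaining = starting concentration × 0.25^t

Here t is the number of months at 4 °C. For periods other than one month, the formulas assume first-order loss, which is unproven. In this example, the weakest eggs would fall to about 0.8 and 0.4 µg/kg respectively.

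Third, set each forecast against its quantification limit, allowing for differences between eggs. The parent is close to the limit and the metabolite is beneath it. Refrigerated samples would therefore require greater sensitivity, for example from solid-phase extraction followed by concentration.

Fourth, bracket both the lowest forecast and the highest starting value with matrix-matched calibrants. A series from 0.2 to 15 µg/kg would serve if it lies within the new preparation's validated range.

Fifth, measure replicate stored aliquots from these hens against fresh standards, soon enough to revise the method. The retained fraction is the stored result divided by the initial result.

The forecasting factors are thinly supported averages and may vary with concentration or between intact and homogenised eggs. Report measured values without adjustment, together with storage duration and temperature. Longer freezing or repeated thawing calls for a separate stability check.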